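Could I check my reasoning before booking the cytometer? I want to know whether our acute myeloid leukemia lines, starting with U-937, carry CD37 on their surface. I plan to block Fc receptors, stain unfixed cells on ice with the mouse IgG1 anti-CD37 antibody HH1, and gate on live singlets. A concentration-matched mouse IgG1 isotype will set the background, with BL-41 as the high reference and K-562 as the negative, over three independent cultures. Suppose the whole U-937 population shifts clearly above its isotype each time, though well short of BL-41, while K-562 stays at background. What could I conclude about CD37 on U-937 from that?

You could conclude that U-937 carries CD37 on its surface, at a lower level per cell than BL-41.

Live, unfixed cells on ice keep the antibody outside, so the signal is surface binding. U-937 is rich in Fc receptors, but your block and matched isotype account for those. A shift of the whole population in three cultures also argues against a small positive subset or one odd flask.

Could HH1 be recognizing some other myeloid protein? An isotype wouldn't reveal that. But HH1 is a well-characterized CD37 monoclonal, and it would need a second target that is present on U-937 yet missing from K-562, another myeloid leukemia line. Nothing here suggests one. CD37 is normally abundant on B cells and lower on monocytes, so modest staining of a monocytic line is just what real expression should look like.

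I'd report median fluorescence relative to isotype for each culture, keeping the antibody concentration and instrument settings constant. Go ahead and book the cytometer.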